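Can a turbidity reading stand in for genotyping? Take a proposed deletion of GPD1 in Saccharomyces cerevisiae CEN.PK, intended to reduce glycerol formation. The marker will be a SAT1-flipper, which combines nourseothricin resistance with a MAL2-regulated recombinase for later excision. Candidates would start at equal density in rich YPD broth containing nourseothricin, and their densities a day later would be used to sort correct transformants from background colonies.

The usual rule equates low density with a wrong clone, but overlooks the medium. During exponential growth, final density = starting density × exp(rate × time). Equal starts therefore compare only growth rates in that broth.

In strain W303, correct SEF1 insertions of this cassette grow poorly in nourseothricin broth while growing on nourseothricin agar. Should that extend to your CEN.PK deletion, the rule would reject good clones.

Genotype must therefore come from PCR. Test broth with a verified clone and its parent before trusting it. Meanwhile, keep candidates on YPD agar with a parent-stopping dose of 10 or 75 µg/mL nourseothricin.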